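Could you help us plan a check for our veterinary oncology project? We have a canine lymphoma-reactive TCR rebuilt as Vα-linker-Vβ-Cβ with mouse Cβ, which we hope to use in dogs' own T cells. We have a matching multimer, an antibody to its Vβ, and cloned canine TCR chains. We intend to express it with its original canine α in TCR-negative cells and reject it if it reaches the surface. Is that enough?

That rule risks rejecting a usable receptor. With human chains, a lone α can bring this design to the surface, while full-length β can remove most of the mispairing. I would not assume that canine β does the same, so measure it.

First, introduce a CDR3α point mutation, and verify that the mutant reaches the surface with its Cα partner but binds no multimer.

Next, express the mutant alone, with Cα, with the original α, and with that α plus a canine β from another Vβ family. Stain with your antibody and multimer. Binding restored by α indicates Vα replacement, and the last two conditions show how much β prevents.

Then test primary dog T cells, comparing mutant plus original α with mutant plus Cα. Measure binding and responses to pulsed peptide and processed antigen. In human cells, hybrids that seem to vanish under competition can still function when parental α is overexpressed.

Base your decision on the dog cells. If mispairing persists, try a Vα-to-linker disulfide and retest before abandoning the receptor.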